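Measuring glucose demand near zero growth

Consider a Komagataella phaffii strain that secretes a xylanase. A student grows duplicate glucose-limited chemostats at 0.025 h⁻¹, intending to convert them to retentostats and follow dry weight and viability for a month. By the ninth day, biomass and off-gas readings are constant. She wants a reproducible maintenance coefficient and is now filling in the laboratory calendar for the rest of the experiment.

She should switch both cultures at about seven volume changes (7/0.025 = 280 hours), and set a latest permissible time for all repeats. Constant readings do not mean that a culture can wait unchanged. Roughly another week, although only a few generations, can nearly double retentostat maintenance and lower viability and biomass yield. Foreseeable delays should therefore be absorbed by inoculating later, and runs of unequal duration analyzed separately. The evidence is confined to one strain and establishes no threshold, so a wider window needs testing with replicates at different durations.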